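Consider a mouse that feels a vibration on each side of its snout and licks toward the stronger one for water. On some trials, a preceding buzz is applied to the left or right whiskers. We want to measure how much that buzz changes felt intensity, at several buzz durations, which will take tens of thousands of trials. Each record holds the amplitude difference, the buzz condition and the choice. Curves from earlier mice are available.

The reward rule follows from how a lick is produced.

1. Let x be right minus left amplitude. In context c, the mouse senses m = x − P_c + noise, where P_c is the perceptual shift and the noise is Gaussian with standard deviation S_c.

2. It licks right when m exceeds a criterion D. With lapse rate λ and cumulative normal Φ, this gives Pr(right) = λ + (1 − 2λ)Φ((x − P_c − D)/S_c). One curve reveals only the sum P_c + D.

3. Suppose water switches sides at x = B, with stimuli balanced around B. The most profitable criterion in that context is B − P_c, so learning pulls the curve's midpoint toward B. Physical scoring sets B = 0 and erodes the measured effect.

4. Rewarding trials near zero randomly, always or never makes those trials irrelevant to the best criterion. The others still favor compensation.

5. The incentive disappears when B = P_c. To identify P_c, first train unbiased performance without the buzz, then interleave those trials, fix their shift at zero and fit all contexts with one D.

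6. Flat priors would make B swing for hundreds of trials. Therefore give each P_c a Gaussian prior from earlier mice, D a zero-centered Gaussian and S_c a gamma prior. Between sessions, refit hierarchically against buzz duration, including daily variation in the widths.

7. Open each session at the prior means, and update every trial once all conditions have appeared. Set B to the posterior mean of P_c, rewarding right licks above it and left licks below. Center stimuli there. Adding D would let side habits go unpunished.

This argument requires unbiased perception without the buzz, a shared decision bias and estimation that outruns learning. It cannot identify compensation acquired earlier. Experimental support is sparse, so verify recovery of known shifts in simulated reward-learning mice, and watch for estimates declining over sessions.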